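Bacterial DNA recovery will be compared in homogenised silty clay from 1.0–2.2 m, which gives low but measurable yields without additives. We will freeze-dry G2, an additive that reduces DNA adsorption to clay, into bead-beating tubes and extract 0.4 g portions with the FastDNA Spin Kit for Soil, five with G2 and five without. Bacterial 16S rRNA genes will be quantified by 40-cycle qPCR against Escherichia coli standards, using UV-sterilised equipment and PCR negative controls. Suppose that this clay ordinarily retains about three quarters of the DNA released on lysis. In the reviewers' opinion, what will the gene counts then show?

Clay binds DNA released during lysis, and G2 competes for those binding sites, leaving more bacterial DNA to be purified. The 16S primers then count bacterial templates rather than the additive. We considered bacterial DNA in the reagents or introduced during freeze-drying. Kit background is shared by both arms, and trace contamination is typically tens to thousands of copies, against very roughly a hundred thousand or more from even a sparse subsoil portion. It is unlikely to move the comparison.

We therefore expect clearly higher counts with G2. Recovery can rise from one quarter to nearly all the released DNA, giving up to fourfold more copies, or about two cycles earlier, and less if blocking is incomplete.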